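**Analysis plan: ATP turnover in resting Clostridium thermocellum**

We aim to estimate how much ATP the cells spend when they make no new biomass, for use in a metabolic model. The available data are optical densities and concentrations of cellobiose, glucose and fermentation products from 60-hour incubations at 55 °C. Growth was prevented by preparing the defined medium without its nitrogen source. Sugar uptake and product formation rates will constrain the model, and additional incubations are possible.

Fitting these data directly would mistake stalled fermentation for low ATP demand, because nitrogen deprivation impairs catabolism after roughly 24 hours.

We will therefore collect new data under sulfur limitation, retaining urea, dropping sodium sulfate and reducing cysteine tenfold to 0.01 g/L. Only samples following growth arrest, expected after one doubling, will count. Fermented cellobiose will equal moles consumed less half the moles of glucose released. Each interval will be fitted separately because rates decay. As evidence for this medium is limited, we will first confirm continued fermentation on day two.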